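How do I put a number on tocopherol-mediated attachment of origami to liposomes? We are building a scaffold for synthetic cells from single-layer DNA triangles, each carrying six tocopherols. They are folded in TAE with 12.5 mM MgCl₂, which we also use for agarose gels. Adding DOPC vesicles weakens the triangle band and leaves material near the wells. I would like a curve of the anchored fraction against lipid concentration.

The usual approach keeps magnesium everywhere to protect the origami, but magnesium also bridges DNA to zwitterionic headgroups. Even triangles without tocopherol may shift, inflating your curve. Adding NaCl to the incubation is unreliable, because sodium disperses in the wells and magnesium from the running buffer could restore adsorption. Take magnesium out of the sample, vesicles, gel and tank, and let concentrated NaCl stabilize the sample.

1. Exchange the triangles into 50 mM HEPES, 500 mM NaCl, pH 7.6. Wash five times with 400 µL in a prerinsed 100 kDa centrifugal filter, spinning at 1,500 × g for about two minutes each time. Dilution alone can leave millimolar magnesium.
2. Check folding by atomic force or electron microscopy.
3. Make your vesicles in the same buffer.
4. Mix a fixed origami concentration, perhaps 2–5 nM, with 0, 10, 25, 50, 250 and 500 µM lipid. Include anchor-free triangles at 0 and 500 µM. Start with an hour at room temperature, extending it if binding is still increasing.
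5. Cast and run 1.5% agarose in 20 mM Tris, 10 mM acetic acid, 0.5 mM EDTA, pH 8.3. Use about 65 V for 90 minutes in an ice-water bath.
6. Plot 1 − I/I₀, where I is the free-band intensity with lipid and I₀ is that without.

Accept the curve only if anchor-free triangles remain unshifted while anchored ones give a defined band that shifts progressively. To estimate the artifact, repeat the anchor-free control with 10 mM MgCl₂ in the sample, gel and running buffer.

The evidence is qualitative, comes from DOPC/DOPE vesicles, and is mixed across laboratories, so check it with your materials. If the triangles deteriorate, try more NaCl, then the least magnesium that preserves them, repeating the control each time. If your synthetic cells need magnesium, measure that condition separately. A shift shows association only, and insertion requires dye influx or current recordings.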